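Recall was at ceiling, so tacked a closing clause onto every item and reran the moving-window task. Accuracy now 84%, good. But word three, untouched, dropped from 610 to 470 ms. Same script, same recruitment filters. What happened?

Most likely the longer items changed how people pace themselves. In a moving window, lengthening sentences can speed up even the words before the addition, by about as much as you saw. The reason is uncertain, but the masked sentence is visible from the start, so readers may budget less time per word when they see more coming. That could also be contributing to the lower recall.

I'd check in this order:

1. Plot both runs by word position. A speedup across all the early words fits a pacing change. If it appears on the first trials, suspect visible length. If it builds up, suspect practice when recall improves over trials, or hurrying through a longer session when it declines.

2. Compare participant medians, the share of presses under 150 ms, and any identical practice trials. A gap before anyone saw a longer item, or a cluster of very fast people, points to the sample, which can vary despite identical filters. Apply the same exclusions to both runs.

3. If only word three moved, check whether the added clause changed the layout or region indexing.

To confirm it, assign length randomly, ideally also mixing short and long versions within participants. To test the length cue, present words one at a time in the center of the screen and see whether the gap closes.

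If you just needed recall off ceiling, keep the new version and compare conditions within it on log times, with total length matched. Avoid using the short run as a baseline, even on log times.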